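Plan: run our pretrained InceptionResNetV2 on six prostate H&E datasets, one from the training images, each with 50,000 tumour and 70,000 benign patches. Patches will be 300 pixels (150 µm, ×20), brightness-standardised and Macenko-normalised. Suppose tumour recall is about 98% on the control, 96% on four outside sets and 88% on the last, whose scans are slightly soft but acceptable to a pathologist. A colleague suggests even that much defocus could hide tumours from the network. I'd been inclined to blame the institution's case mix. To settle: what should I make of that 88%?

Let's turn recall into misses. Out of 50,000 tumour patches, we lose 1,000 on the control, 2,000 on a typical outside set and 6,000 on the soft one. The control is flattered by coming from the training images, so our benchmark is 96%, and we have 4,000 extra misses to explain.

What did this network learn on? Presumably it saw mostly sharp scans, where nucleoli, chromatin texture and crisp nuclear edges were dependable clues. At 0.5 µm per pixel, a nucleolus spans roughly two to six pixels, so a blur of just a pixel or two removes much of its contrast. A pathologist can accept that image because they read gland architecture across the slide and can change magnification. Our network has one 150 µm window. Brightness standardisation and Macenko normalisation adjust intensity and colour, and neither restores that detail.

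Is the effect big enough? We need blur to flip about one in twelve tumour patches that would otherwise be detected. Softness affects the whole dataset, so that is quite plausible, particularly if training included little blur augmentation.

Case mix could also do it, through more low-grade, foamy or atrophic-looking cancers. However, if difficult patterns were recalled at, say, 60%, they would need to make up roughly an extra fifth of the tumour patches. That is possible, but four other outside sets agree closely, and softness is the difference we have actually observed.

So we should treat defocus as the leading explanation for the 88%, and hold off blaming the institution's cases. The figure alone cannot separate them, so let's rescan a subset of the same slides in good focus and rescore the same regions. We can also blur a 96% set to matching sharpness. If rescanning brings recall back towards 96%, we need focus screening and blur-augmented training. Any remaining gap is what we should examine by grade and subtype.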